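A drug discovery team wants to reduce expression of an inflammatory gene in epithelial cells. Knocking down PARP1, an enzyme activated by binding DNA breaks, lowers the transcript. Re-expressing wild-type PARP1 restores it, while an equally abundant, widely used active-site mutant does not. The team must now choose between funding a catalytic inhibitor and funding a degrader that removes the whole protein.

Inactivate PARP1 through a different domain before choosing either program.

**1. Which constructs should the team test?**

Keep wild type and the active-site mutant. Add a single substitution at a DNA-contacting residue needed for activation, sparing the residues that hold the zinc fingers together. Include a fragment that lacks the catalytic domain but keeps the interaction domains whole. Deplete endogenous PARP1 through its untranslated region, match expression, and tabulate ADP-ribosylation against transcript rescue.

**2. Why do the present data not justify an inhibitor?**

Even an established, well-expressed mutant may have altered conformation or partner binding. If that explains its failure, a drug that only blocks catalysis could leave the transcript unchanged. A second active-site mutant might share the defect.

**3. How should the results guide funding?**

One verified inactive variant that rescues outweighs several failures and favors the degrader. Check it for weak residual activity, and seek confirmation with the fragment in knockout cells. If all routes fail, a catalytic requirement is more plausible but unproven, so test existing selective inhibitors before committing.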